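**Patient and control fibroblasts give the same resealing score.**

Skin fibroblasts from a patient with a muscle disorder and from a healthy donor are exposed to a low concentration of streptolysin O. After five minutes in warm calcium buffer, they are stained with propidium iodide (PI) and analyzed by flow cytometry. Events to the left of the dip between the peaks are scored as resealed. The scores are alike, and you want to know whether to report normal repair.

The gate sits in the dip, so faintly stained, partly resealed cells pass as healthy. Move it to the upper edge of each line's live no-toxin peak, around the 99th percentile. Then repeat across 50–300 ng/ml with that gate fixed, stopping repair on ice after one to two minutes before adding PI. A single gentle dose with long recovery can conceal slow repair. Not every laboratory sees this effect, so check your overlays for a displaced dim peak or an intermediate population before reporting either way.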